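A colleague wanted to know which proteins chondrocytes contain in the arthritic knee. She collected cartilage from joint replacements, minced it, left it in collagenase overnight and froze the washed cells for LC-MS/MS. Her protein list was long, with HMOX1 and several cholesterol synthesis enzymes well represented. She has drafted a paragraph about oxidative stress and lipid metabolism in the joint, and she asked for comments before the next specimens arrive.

Fix the next specimens before digesting them, using 0.1% paraformaldehyde for 2 hours at 4°C on freshly cut fragments. Her cells spent a night alive in unfamiliar surroundings, which can raise HMOX1 around a hundredfold and cholesterol enzymes severalfold. The draft may therefore describe the isolation. A quicker digest with a translation inhibitor would still allow signaling and protein breakdown.

After fixation, she should wash in PBS, then digest at 37°C with 0.1% pronase for 1 hour and 0.1% type I collagenase overnight, with agitation. The cells will still come free. Once strained, thoroughly washed, lysed in 5% SDS and digested with trypsin on S-Trap columns, they should yield about 7,000 proteins by data-independent acquisition. The 4% fixative used for histology may hinder both release and extraction.

Fixed cells only approximate the native state, so she should also split several specimens, fixing one half before digestion and the other afterward. Much lower HMOX1 in the halves fixed first would mean that her paragraph needs rewriting.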